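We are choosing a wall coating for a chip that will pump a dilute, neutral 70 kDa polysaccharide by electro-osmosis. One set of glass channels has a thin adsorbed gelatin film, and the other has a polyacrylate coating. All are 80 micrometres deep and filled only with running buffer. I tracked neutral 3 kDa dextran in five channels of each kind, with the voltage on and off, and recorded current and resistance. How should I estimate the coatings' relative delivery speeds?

Your existing measurements will do. Tracer size becomes a concern when molecules must travel through a polymer network. Crosslinked gelatin can hold larger ones back, whereas a gel containing an anionic polymer can favour them, so a ratio between gels may shift severalfold with size. Reports of this are inconsistent, and you would want to check with several sizes if you ever cast gel inside the chip.

Your channels contain only buffer, however, and they are thousands of times deeper than either molecule is wide. The coatings set the flow at the walls, and both neutral molecules ride along in the same open liquid.

Proceed in the ordinary way.

1. Obtain each channel's field from its current, resistance and length, using E = IR/L.
2. Subtract the voltage-off front speed from the voltage-on speed, taken over equal intervals, and divide by E.
3. Average the five mobilities for each coating, and calculate their ratio and its uncertainty.

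Use that ratio for the 70 kDa polysaccharide in the same buffer. A size series is unnecessary here.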